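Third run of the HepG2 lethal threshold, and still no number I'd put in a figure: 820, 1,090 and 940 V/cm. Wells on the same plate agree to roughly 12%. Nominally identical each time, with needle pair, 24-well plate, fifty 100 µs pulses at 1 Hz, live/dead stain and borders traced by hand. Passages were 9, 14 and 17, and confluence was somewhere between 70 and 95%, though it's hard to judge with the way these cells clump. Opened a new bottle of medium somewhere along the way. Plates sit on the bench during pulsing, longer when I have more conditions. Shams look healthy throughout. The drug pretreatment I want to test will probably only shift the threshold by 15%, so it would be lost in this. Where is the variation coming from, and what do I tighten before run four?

My best bet is the monolayer, since clumping and confluence change the field each cell feels. Seed a counted single-cell suspension on collagen, pulse at a fixed time afterwards, and keep to five passages and one medium lot.

Next comes bench time, which cools the medium and raises its pH. Use a fixed volume of HEPES-buffered medium on a 37 °C block. Also fix needle spacing and depth with a jig, and trace blind. Stain at a fixed time, around 2 to 4 hours, before detachment and regrowth can shrink lesions. Your 100 µs trains can coat the cathode with field-distorting bubbles. If so, widen it, remodel and measure at the anode. Both effects vary between labs, so watch a train and compare staining times first.

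In run four, cross two seeding densities with immediate versus 30-minute delayed pulsing to see which matters.

Your drug effect needn't be lost, though. Randomize drug and vehicle within each plate and compare their ratio, which cancels most daily drift. Six wells each across four or five runs should resolve 15%.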